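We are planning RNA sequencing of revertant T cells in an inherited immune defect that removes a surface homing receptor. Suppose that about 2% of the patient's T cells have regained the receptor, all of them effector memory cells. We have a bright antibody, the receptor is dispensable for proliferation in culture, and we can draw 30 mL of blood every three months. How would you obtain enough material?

Two things in your description go together: the cells you want are a small, already differentiated group, and their repair gives them no edge in a flask. The makeup of a culture follows relative growth, so if such a group has less capacity to divide than the majority, nothing protects it from being swamped.

This can happen in LFA-1 deficiency, judging from a small number of patients. Revertant memory cells fail to proliferate with CD3/CD28 or PHA, perhaps because they are terminally differentiated, while deficient cells expand and take over the line. I can only suspect it in your disorder. If it applies, 100-fold growth of the majority would leave you about 0.02% revertants, and you would either profile the wrong cells or lose three months.

I would sort receptor-positive cells from uncultured blood, along with negative cells of the same memory subset, and prepare low-input libraries directly. A few thousand cells per sample should suffice.

If you hope for a line later, label a spare aliquot with a division dye and stimulate it beside a healthy donor's cells. Count the positive and negative populations separately to estimate their fold expansions, R and D. For a starting fraction f, the final fraction will be fR / (fR + (1 − f)D). Until that test shows the revertants dividing, plan nothing that depends on expanding them, even from a pure sort.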